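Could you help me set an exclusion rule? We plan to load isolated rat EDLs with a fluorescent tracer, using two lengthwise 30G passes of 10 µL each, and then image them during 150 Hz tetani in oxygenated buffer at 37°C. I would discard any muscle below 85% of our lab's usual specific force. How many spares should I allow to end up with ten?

Your cutoff comes from intact tissue, but you will apply it to tissue with tracks running through it. When something is built from long units that must be continuous to work, a thin track can disable far more than it displaces, because each unit it crosses may be lost entirely.

That is probably what happens in the EDL, whose fibers lie slightly oblique to a lengthwise needle. Your rule would reject most properly injected muscles, and you might blame the tracer or your dissection.

Two such passes lower maximal specific force by about 30% even with no fluid, and 20 µL of saline adds nothing detectable. The figure rests on limited evidence, so before ordering spares, pilot untreated, needle-only and vehicle muscles with matched handling times. Test at your 150 Hz, since twitches can miss the loss. Untreated muscles should reach your usual force, with the other two groups close together near 0.7 of it. Then set your cutoff against the measured vehicle mean, and calculate the spares from the scatter around that value.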